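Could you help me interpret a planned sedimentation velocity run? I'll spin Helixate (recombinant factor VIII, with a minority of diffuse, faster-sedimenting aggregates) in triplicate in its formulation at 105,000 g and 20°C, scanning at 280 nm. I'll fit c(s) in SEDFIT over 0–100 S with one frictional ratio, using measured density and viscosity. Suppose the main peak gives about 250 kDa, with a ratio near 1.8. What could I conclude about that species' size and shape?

If three runs agreed, the residuals looked clean and the answer was still wrong, I would look first at the shared frictional ratio. The boundary's movement gives s directly, but mass depends on diffusion inferred through that ratio, and every replicate inherits the same assumption.

Could the aggregates pull it off? At fixed s, mass scales roughly as the ratio to the power 1.5, so a 10% error moves mass by about 15%. Mistaking a 500 kDa dimer for this species would require a true ratio near 2.9. A minority of diffuse, fast material carries little information about diffusion, so the dominant boundary largely sets the fit. I would expect only a small bias.

I also wonder about the main peak itself. Full-length factor VIII has variably processed, heavily glycosylated B domains, and unresolved heterogeneity can masquerade as diffusion, lowering both the ratio and the mass. Carbohydrate also lowers the partial specific volume, which solvent measurements don't address. Together these might shift the mass by roughly 10 to 20%, which limits precision without changing the assignment. Heavy and light chain pairs should span about 170 to 300 kDa, so 250 kDa fits.

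I would conclude that the main species is monomeric factor VIII, meaning one heavy and light chain heterodimer, with an approximate population-average mass of 250 kDa. A ratio of 1.8, against 1.2 to 1.3 for compact proteins, indicates an extended or expanded molecule, consistent with its flexible, glycosylated B domain. It doesn't specify a unique shape or axial ratio.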